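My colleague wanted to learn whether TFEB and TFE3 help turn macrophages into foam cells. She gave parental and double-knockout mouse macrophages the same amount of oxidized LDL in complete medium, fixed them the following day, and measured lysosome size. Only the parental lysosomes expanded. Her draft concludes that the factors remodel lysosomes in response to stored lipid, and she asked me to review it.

The words "stored lipid" stand out, because nobody measured how much the knockouts stored. In fibroblasts, losing both factors can reduce dextran accumulation and leave no detectable cholesterol increase from liposomes, even without starvation. Results elsewhere conflict, and macrophages taking up LDL may behave differently, so she needs to check directly. For now, her unresponsive cells might simply be unloaded.

I recommended a dose series with early sampling, reaching higher in the knockout. She should wash the cells, assay total cholesterol per milligram of protein, subtract each line's vehicle value, and confirm that labeled LDL reaches lysosomes. Scavenger receptor blots will not do, because different receptors can move in opposite directions.

The essential repeat uses a dose for each line that produces the same cholesterol gain over the same period. She can then fit size = genotype + load + genotype × load across overlapping loads. Separate curves would support her conclusion, whereas a common curve would suggest a delivery defect. Without overlap, the draft should state that the downstream role remains undetermined.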